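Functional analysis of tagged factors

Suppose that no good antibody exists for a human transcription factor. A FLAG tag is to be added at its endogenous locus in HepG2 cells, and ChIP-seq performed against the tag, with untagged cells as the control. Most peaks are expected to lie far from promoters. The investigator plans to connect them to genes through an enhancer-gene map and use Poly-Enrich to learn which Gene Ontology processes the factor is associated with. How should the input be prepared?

Assign distal peaks, those over 5 kb from a transcription start site, by supported links first, and give every leftover peak to the gene with the nearest start site. Discarding unlinked peaks looks rigorous, but maps significantly outperform plain nearest-gene assignment only when those peaks are kept this way. Widening enhancers to 1 kb on top of this harms results far more often than it improves them. For the tagged factor, therefore, use the original enhancer boundaries, follow links where they exist, and assign everything else, including promoter peaks, by proximity.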